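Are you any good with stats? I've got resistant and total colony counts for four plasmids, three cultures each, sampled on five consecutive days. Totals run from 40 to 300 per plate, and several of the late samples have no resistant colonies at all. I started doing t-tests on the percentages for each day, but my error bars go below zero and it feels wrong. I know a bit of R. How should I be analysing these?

Yes, and I'd model the counts directly with a binomial mixed model across all five days. That keeps intervals between 0 and 100%, accepts zeros and gives more weight to plates with more colonies.

1. Make one row per sample, with plasmid, culture, day, resistant and total. Give the twelve cultures unique IDs and keep the zeros as they are.

2. If you patched or replica plated, so that resistant colonies are a subset of the total, load glmmTMB and fit `m <- glmmTMB(cbind(resistant, total - resistant) ~ plasmid * day + (1 | culture), family = binomial, data = d)`. Keep day numeric, starting at zero. The culture term accounts for repeated sampling.

3. If you spread separate selective and plain plates, both counts are noisy and resistant can exceed total. Instead, use one row per plate, with selective coded 0 or 1, and fit `count ~ selective * plasmid * day + offset(log(amount)) + (1 | culture) + (1 | sample)` with `family = nbinom2`. Here, amount is the volume of undiluted culture plated, and the three-way interaction tests for different loss rates.

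4. Check the fit with `plot(DHARMa::simulateResiduals(m))`. If the binomial model shows excess scatter, switch to `betabinomial`. If replicate cultures drift apart, try `(day | culture)`, though twelve cultures may not support it.

5. For the binomial model, compare plasmids using `emmeans::emtrends(m, pairwise ~ plasmid, var = "day")`. This gives each plasmid's daily change in log odds of retention, with adjusted pairwise tests. A more negative slope means faster loss.

6. Plot each culture's points over the fitted curves, calculating 95% intervals on the link scale and then back-transforming.

A zero means retention was below detection, with an upper 95% limit of roughly 3 divided by the number tested, so 7.5% for 40 colonies and 1% for 300. If one plasmid drops straight to zero and gives enormous standard errors, use brms with weakly informative priors, and sample it earlier next time.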